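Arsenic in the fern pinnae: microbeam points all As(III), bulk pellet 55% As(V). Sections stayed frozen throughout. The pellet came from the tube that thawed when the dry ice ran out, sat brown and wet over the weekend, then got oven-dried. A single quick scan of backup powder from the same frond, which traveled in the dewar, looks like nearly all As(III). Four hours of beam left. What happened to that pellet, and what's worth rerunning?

The pellet's arsenic almost certainly oxidized after the thaw. Ruptured cells exposed As(III) to air, microbes and browning reactions all weekend, and oven drying may have added to it. Your cold backup agrees with the sections, so spend the time making that your bulk result.

1. Use the first 30 minutes to load backup powder with prechilled tools, without thawing or drying it.
2. Allow 90 minutes for three or four scans on each of two separate loadings. Compare first and last scans before averaging, since the beam can change arsenic's oxidation state. If they drift, attenuate and use short scans on fresh spots.
3. Take 30 minutes for arsenite and arsenate standards, unless you have them from this run. Their white lines are about 3.5 to 4 eV apart. Include As(III) glutathione if available, to check for thiol binding.
4. Spend the rest on another frond that stayed frozen, keeping 30 minutes spare.

If the better spectra show a little As(V), report it, since microbeam points can miss a minor pool. I wouldn't rerun the damaged pellet or try to separate thawing from oven effects. Exclude it, record why, and flag anything else from that dry ice shipment as unreliable for speciation.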